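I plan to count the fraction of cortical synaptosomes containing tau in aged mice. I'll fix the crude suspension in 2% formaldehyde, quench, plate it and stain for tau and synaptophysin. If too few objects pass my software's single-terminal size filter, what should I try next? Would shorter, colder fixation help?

Your count assumes that objects stay separate through chemical processing. Preservatives can rearrange soft material as they set it. Resin-embedded muscle, for example, can give an orderly X-ray pattern from a filament lattice that has shrunk considerably.

In your tube, the likely change is that terminals join. Large clusters would fail the filter, possibly biasing your sample, while a small pair could pass and score as positive with tau in only one member.

Gentler conditions won't cure this. Formaldehyde clumps suspended synaptosomes even when cold, brief and followed by glycine, probably because quenching is incomplete. Use the crosslinker EGS at 2–2.5 mM in PBS for ten minutes, then 50 mM glycine for 30 minutes at 4°C. Give the negatively charged particles an hour to bind positively charged polylysine glass, without spinning.

They also aggregate unfixed, so work promptly and pellet sparingly. Before trusting the tau fraction, stain for VGLUT1 and VGAT, which rarely share a terminal. Double positives suggest remaining aggregates.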